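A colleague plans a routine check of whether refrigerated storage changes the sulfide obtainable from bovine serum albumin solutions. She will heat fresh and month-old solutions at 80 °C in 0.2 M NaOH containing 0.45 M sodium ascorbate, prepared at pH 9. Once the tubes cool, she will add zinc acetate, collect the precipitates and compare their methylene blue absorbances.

Two parts of this plan will each waste much of her signal. Ascorbate at that concentration strongly depresses recovery from albumin in this digest, and the hot alkali would release sulfide without it. Adding zinc only after heating leaves about a fifth of what early addition would give.

Buffering of the NaOH is one possible reason for the ascorbate effect, though consumption of sulfide or poorer trapping could also account for it. She can correct the procedure without resolving that.

Each tube should receive about 0.5 mg of albumin in 50 µL and 100 µL of 0.4 M trisodium phosphate, which gives a comparable yield to NaOH with less variation. Next come 50 µL of 0.5 M SDS, simply as a guard against protein precipitation, and 15 µL of 10% zinc acetate. Only then should she cap the tubes and heat them at 95 °C for 45 minutes.

She should adopt this ascorbate-free version, develop the colour from washed precipitates and report the storage comparison as alkali-labile sulfur.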